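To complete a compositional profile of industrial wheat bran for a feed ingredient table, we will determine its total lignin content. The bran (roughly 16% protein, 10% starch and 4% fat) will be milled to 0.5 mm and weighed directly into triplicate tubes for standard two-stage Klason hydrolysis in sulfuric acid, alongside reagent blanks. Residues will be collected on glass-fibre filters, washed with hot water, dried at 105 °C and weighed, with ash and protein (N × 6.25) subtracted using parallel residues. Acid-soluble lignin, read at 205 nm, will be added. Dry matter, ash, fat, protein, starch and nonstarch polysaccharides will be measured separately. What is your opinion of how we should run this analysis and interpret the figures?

Klason lignin is whatever survives the acid, so the question is what sulfuric acid does to the rest of unextracted bran. It hydrolyses the polysaccharides, but leaves fatty acids, waxes and cutin largely insoluble. The filter retains these, hot water does not remove them, and drying at 105 °C does not drive them off. Neither the ash nor the protein correction accounts for them. Bran contains only roughly 3–6% lignin, so retaining even half of the 4% fat would inflate the result by a third or more.

The acid also dissolves much of the protein as peptides, which absorb at 205 nm. Protein absorbs roughly a quarter as strongly as lignin there, so 16% protein could mimic roughly two to four percentage points of acid-soluble lignin, depending on how far hydrolysis proceeds. Released ferulic acid and sugar degradation products add further absorbance. Reagent blanks contain none of these, and subtracting protein from the residue does nothing for the filtrate.

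Heating sugars in acid can also produce insoluble humins, especially alongside protein. With 10% starch and standard conditions, this is probably the smaller error, but it acts in the same direction.

As written, the method will overestimate lignin, plausibly around twofold, and count some fat and protein twice in the table. The bran should first be defatted, treated with amylase and protease, and precipitated and washed with 80% ethanol. Klason hydrolysis can then be run on that fibre residue, keeping the ash and protein corrections and expressing results on the original dry matter. The figure should be reported as corrected Klason lignin, noting that it still includes cutin. The 205 nm value should be omitted from the total or listed separately as apparent acid-soluble lignin. A component sum near 100% would not validate the unextracted result.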